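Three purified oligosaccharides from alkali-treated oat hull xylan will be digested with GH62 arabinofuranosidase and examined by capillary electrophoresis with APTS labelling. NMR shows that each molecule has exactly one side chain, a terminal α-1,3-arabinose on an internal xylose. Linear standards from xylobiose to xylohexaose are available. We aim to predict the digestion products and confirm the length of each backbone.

We expect GH62 to convert each compound to free arabinose and a linear backbone. Resistance is a concern when an adjacent xylose carries arabinose or glucuronic acid, in which case GH51 may be needed. These molecules have only one side chain, so no such neighbour exists, and GH62 alone is appropriate.

Each compound will be incubated with and without enzyme, alongside a known GH62 substrate. All samples will then be labelled and run with the linear standards under identical conditions.

Cleavage will be scored as loss of the peak seen in the untreated sample and appearance of a product peak. Backbone length will be taken from the standard that comigrates with the oligosaccharide product. We will not size the starting compounds by mobility, because branched sugars do not run according to residue count.

Reports of GH62 specificity vary among laboratories, so the known substrate will serve to check our preparation. If it remains intact, we will correct the enzyme or conditions and repeat the digests.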